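A psychologist would naturally assume that someone who picks the less rewarding of two options is exploring. Once the payoffs have switched, however, that option is usually the person's former favorite. Mere persistence then earns a high exploration score, with no extra curiosity behind it.

An enzymologist may similarly credit rapid cleavage of a pectin to its many methyl groups. Commercial pectins also vary in chain length, and shorter ones are often cut faster, although that link is only a correlation. In both fields, a passenger trait can lift the number and produce a false label.

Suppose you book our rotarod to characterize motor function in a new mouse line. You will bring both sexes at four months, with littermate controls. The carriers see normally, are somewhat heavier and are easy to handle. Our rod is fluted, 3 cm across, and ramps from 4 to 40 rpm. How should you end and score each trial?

Time on the rod can also be lengthened by something besides the skill of interest, flattering whichever group has more of it. Where the other assays have habit and chain length, ours has clinging. Your heavier carriers may hang on less well after losing pace, and so appear uncoordinated. You shouldn't simply eliminate this contribution, because it could be the line's main phenotype.

We ask users to note the first full passive rotation, leave the timer running, and count rotations until the fall or 300 seconds. Walking time ends at that first rotation, or at the trial's end if there is none. A deficit there fits impaired coordination. If carriers walk as long but rotate less and fall sooner, report reduced holding on, and check weight and grip strength before calling it weakness.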